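Whose defect am I measuring? I've been reading about ranking enzymes by how well they restore growth to a yeast deletion strain. An inherited host can impose its own growth limit, possibly through rearrangements left by earlier engineering, so that strong and weak enzymes tie. Any much-manipulated stock could pass off its history as a property of the gene under test.

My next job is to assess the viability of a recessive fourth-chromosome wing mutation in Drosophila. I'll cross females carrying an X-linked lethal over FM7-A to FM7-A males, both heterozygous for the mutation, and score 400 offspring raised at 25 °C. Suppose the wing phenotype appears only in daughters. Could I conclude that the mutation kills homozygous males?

Every son I can score carries the same rearranged chromosome, just as every enzyme sat in the same yeast. The balancer is my host and survival is my growth rate. If the background forbids a class, I'll credit the wing gene with a role in male survival that it may not have.

Here the rearrangement is established. FM7-A is split between the X and an unmarked fourth, which holds the rDNA and vital X-tip genes. Sons with two mutant fourths lack that piece and die, however harmless the mutation. Daughters can survive on their other X's tip.

So I couldn't draw that conclusion. I'll move the lethal over fluorescent FM7c, or leave out both lethal and balancer, taking the fourth chromosomes from stocks never crossed to FM7-A. Then I'll count homozygotes separately in each sex. If only the balancer was responsible, mutant sons should appear.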